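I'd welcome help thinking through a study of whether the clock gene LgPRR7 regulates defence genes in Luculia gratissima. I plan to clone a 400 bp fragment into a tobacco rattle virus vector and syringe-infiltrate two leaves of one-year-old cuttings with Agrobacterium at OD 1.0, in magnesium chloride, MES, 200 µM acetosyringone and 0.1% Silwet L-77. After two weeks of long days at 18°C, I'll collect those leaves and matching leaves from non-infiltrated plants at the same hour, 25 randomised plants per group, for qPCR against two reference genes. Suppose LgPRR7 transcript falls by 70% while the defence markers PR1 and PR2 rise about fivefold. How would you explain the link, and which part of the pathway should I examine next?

Let's follow the PR transcripts back to their source. We harvest the very leaves that received Agrobacterium, surfactant, syringe injury and a replicating virus, while the comparison leaves received none of these. The bacteria can persist, and the virus replicates well at 18°C, so two weeks doesn't clear the stimulus. PR1 and PR2 respond to exactly such challenges, often by well over fivefold. The treatment alone could easily supply our whole signal, and reference genes cannot remove it.

Now we follow LgPRR7 RNA. Silencing plausibly explains its 70% fall, but infection can also alter clock amplitude or phase, which matters when we sample at one hour. That is the smaller concern, although we haven't excluded it.

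So we can't infer a regulatory link. The likeliest explanation is that infiltration and infection induced the PR genes while LgPRR7 was silenced alongside, and we shouldn't pursue a pathway yet. We should first compare against plants identically infiltrated with TRV carrying a similarly sized non-plant insert, adding a buffer-only group. We would check for comparable viral loads, use LgPRR7 primers outside the insert, and sample across the day, including new uninfiltrated leaves if silencing spreads. If the PR genes still exceed that vector control, ideally with a second silencing fragment, salicylic acid synthesis and NPR1 signalling come next.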